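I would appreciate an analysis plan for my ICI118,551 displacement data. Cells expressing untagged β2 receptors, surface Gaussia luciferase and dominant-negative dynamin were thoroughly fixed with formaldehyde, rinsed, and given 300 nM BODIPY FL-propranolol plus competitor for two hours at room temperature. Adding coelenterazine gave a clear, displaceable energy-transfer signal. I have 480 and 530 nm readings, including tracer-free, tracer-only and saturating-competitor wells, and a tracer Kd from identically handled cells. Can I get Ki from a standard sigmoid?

Yes, the standard fit suits these data. The time to worry about this receptor and competitor is when living cells spend a long incubation at room temperature. Low ICI118,551 concentrations then increase the signal despite dominant-negative dynamin, perhaps by bringing more receptors to the surface, and the remedy is to incubate on ice. Your cells were fixed before they met either ligand, so they could not respond by delivering receptors. You have no reason to repeat the experiment in the cold.

1. For every well, divide the 530 nm emission by the 480 nm emission. This largely corrects for differences in overall brightness.
2. Subtract the mean ratio of the tracer-free wells on the same plate, which removes the luciferase's own contribution to the 530 nm channel.
3. Divide by the corrected tracer-only mean and multiply by 100.
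4. Plot the percentages against the logarithm of competitor concentration, and make sure your dilutions cover both plateaus.
5. Fit Y = Bottom + (Top − Bottom)/(1 + [competitor]/IC50). Review the residuals as you would for any binding curve, and check that Bottom agrees with the saturating-competitor wells.
6. Convert the midpoint using Ki = IC50/(1 + 300/Kd), with all concentrations in nanomolar. Your Kd is the right one because it comes from the same preparation and temperature. As usual, the conversion assumes equilibrium and little ligand depletion.
7. If you have independent repeats, fit each separately and summarize the log Ki values with their uncertainty.

Report the result as the Ki in fixed cells at room temperature, since sample preparation can affect affinity, and give the tracer concentration and Kd alongside it.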